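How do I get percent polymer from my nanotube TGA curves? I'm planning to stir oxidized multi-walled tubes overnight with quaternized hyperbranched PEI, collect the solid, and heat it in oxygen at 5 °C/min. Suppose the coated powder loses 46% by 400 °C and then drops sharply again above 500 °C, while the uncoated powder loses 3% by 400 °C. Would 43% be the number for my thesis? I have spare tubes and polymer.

A TGA curve comes from a balance recording total mass as the sample heats, so everything that leaves is counted together. Subtracting the bare run isolates polymer only if the tubes behave the same with and without their coating, and a stable blank cannot show that.

Your kind of hybrid loses far more below 400 °C in oxygen than the blank and the polymer content estimated from nitrogen can explain. At the extreme, over half the mass goes when nitrogen indicates about a fifth is polymer, though that ratio is no correction factor. The likely reason is that some nanotube carbon burns with the coating. Incomplete nitrogen recovery together with retained water is also possible. Your second drop wouldn't settle the matter, because tubes burning late don't prove that none burned early.

Get the loading this way:

1. Wash unbound polymer out of the coated tubes and dry them.
2. Measure the nitrogen mass percentage, N, by elemental analysis of the coated tubes, the starting tubes and the exact polymer derivative you applied. Don't borrow a value for ordinary PEI, because quaternization and counterions change it.
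3. Calculate polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes).

Call the result an estimate, since the accuracy of nitrogen analysis for these materials isn't established.

If you still want a loading from TGA, test it first. Combine weighed dry tubes and polymer in water at a ratio near your expected loading, then dry the mixture without washing so that all the polymer stays in it. Run your usual program and compare the blank-corrected result with the weighed polymer fraction. A clear excess means TGA overstates the loading, while recovery of known loadings makes it reasonable to use.

Otherwise, put the nitrogen estimate in your thesis in place of 43%, and show the curves as qualitative evidence of coating.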